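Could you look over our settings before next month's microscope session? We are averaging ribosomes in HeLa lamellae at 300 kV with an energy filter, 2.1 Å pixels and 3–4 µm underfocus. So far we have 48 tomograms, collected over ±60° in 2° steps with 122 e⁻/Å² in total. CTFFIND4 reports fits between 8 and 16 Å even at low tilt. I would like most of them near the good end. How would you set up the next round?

Most people would first take fewer tilts and give each more electrons. On untilted lamella images, however, raising dose within about 1–9 e⁻/Å² improves the confidence score while the fitted resolution hardly moves. That resolution tracks local thickness, possibly because a thick slab spans enough defocus to wash out the outer Thon rings. Put your effort into thinner lamellae.

1. From each series, pick the image at zero tilt relative to the lamella, allowing for the milling angle. Record its score and fitted resolution in separate columns.
2. Measure the local thickness in the matching tomogram, and plot fitted resolution against it.
3. Find the thickness at which your fits approach 8 Å, then mill to it or collect only in areas that thin. If the plot is sparse, start with a ceiling of about 180 nm. This is a working figure for averaging and has not been established as a CTF cutoff.
4. Confirm that the new lamellae came out thinner and that their fits go further. Compare exposures only between areas of equal thickness, and never count a higher score as finer resolution.

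Choose the tilt step separately, for alignment and averaging. Over ±60°, the image count is 120/increment + 1, so 3° gives you 41 images at about 3 e⁻/Å² each. I would use that. Finer steps tend to align better by patch tracking, but per-particle tilt refinement seems to benefit from more dose per image. At 5° and above, ribosome template matching suffers.

The support for this advice is narrow, and the thickness link is a correlation, so let your own plot tell you how much gain to expect. Do not assume that dose is equally unimportant at high tilt or below 1 e⁻/Å².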